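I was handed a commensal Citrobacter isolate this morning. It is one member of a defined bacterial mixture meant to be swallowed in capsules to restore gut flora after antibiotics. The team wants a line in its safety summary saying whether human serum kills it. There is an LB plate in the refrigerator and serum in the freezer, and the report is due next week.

I need two cultures, one in LB and one in M9 glucose. Related E. coli can die in serum after the first yet multiply after the second, so LB alone could falsely reassure us. I'll wash both, expose them to the same serum, divide three-hour counts by starting counts, and judge by the higher ratio. Gut cells seem to resemble M9 cells, though the evidence is thin and I can't assume it covers Citrobacter. If possible, I'll check using bacteria washed straight from feces of mice carrying only this isolate, without regrowing them.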